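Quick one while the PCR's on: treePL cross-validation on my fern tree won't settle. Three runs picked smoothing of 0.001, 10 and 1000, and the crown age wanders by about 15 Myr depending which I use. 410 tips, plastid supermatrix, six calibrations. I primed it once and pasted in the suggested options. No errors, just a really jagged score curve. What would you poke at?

My best bet is that the optimiser isn't converging, so the scores mostly reflect where each run stalled. I'd check these in order.

1. Test convergence by running three dating analyses at one fixed smoothing value with different seeds. If the ages or final objective values differ, add thorough, prime several times, and raise the optimisation iterations. Check that prime is commented out afterwards.

2. If those agree, suspect sampling noise from randomcv, which drops different tips each time. Run five to ten seeds with cvstart = 10000, cvstop = 0.0001 and cvmultstep = 0.1, then compare median scores. Give each its own cvoutfile so nothing gets overwritten. Leave-one-out cross-validation is slower but removes that sampling noise.

3. Look for near-zero branches and very long ones, both common in patchy supermatrices. Prune near-identical tips, suspect sequences and distant outgroups, and confirm that numsites matches the alignment.

4. If the curve becomes smooth but stays flat, the data simply don't favour one value. Make sure the root has a defensible maximum, since minimum ages alone leave deep nodes free to drift.

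If it still won't settle, date the tree across the plausible smoothing range and report that spread. Should the 15 Myr affect your conclusion, cross-check with MCMCTree on 50 to 100 tips, keeping all six calibrated nodes.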